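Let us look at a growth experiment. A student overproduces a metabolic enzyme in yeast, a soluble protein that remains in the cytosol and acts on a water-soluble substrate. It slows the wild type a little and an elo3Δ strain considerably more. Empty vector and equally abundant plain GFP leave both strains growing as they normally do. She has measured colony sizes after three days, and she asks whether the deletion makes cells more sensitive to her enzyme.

Ask where the protein goes. If it went to the plasma membrane, as α-synuclein does, she would need GFP anchored there, because sphingolipid defects can turn even that innocent cargo punctate and harmful while sparing plain GFP. But her enzyme remains in the cytosol, so plain GFP already matches its destination.

She can therefore do the ordinary calculation, dividing mutant growth by wild-type growth for each plasmid. If the enzyme's ratio is reproducibly below those of GFP and empty vector, she is right to report increased sensitivity.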